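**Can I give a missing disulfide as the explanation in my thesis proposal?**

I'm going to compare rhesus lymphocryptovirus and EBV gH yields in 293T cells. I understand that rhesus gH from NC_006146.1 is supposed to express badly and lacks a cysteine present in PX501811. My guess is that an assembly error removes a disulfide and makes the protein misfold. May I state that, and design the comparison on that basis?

**Best answer**

You can offer it as a hypothesis, but you cannot state it as fact. The records do differ: NC_006146.1 has three additional base pairs near codon 614, exchanging four residues, cysteine included, for five others without shifting the frame. Much poorer expression from mammalian constructs has been reported. The altered stretch is the likely culprit, but other construct differences could contribute, and neither a lost disulfide nor an assembly error has been demonstrated.

I would write: "RefSeq gH differs near residue 614 from gH in an infectious clone of the same strain, which may account for its reportedly impaired expression."

To test that, take a RefSeq construct, change only this stretch to match PX501811, and express both with the same vector, tag and gL supply. Recovery would implicate the segment, though it would not single out the cysteine or promise parity with EBV.

Your choice of gene needn't wait for a mechanism. Confirm that your translated design matches PX501811 around 614, and use that for the EBV comparison.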